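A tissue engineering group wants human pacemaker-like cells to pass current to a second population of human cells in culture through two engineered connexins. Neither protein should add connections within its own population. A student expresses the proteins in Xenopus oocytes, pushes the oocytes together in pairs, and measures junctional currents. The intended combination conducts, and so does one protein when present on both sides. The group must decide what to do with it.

**1. Does this protein need redesigning?**

It is too early to say. A connexin that self-couples in oocytes may not do so detectably in mammalian cells. This has rarely been documented and its frequency is unknown, so human cells must settle the question.

**2. What should the student measure?**

She should mix HEK293FT populations expressing differently coloured fusions, testing each protein against itself, its partner and relevant native connexins. After confirming membrane localization and excluding doublets, she should compare the flow cytometry score, 100 × dual-labelled cells / transfected cells, with incompatible controls across about six replicates. She should then measure junctional current by dual patch clamp in cells lacking Cx43 and Cx45, starting with about ten pairs per condition and including untransfected pairs.

**3. What if the two hosts disagree?**

The mammalian result governs. If only the intended combination couples, and the measurements are precise enough to exclude troublesome leakage, she keeps the protein and verifies it in the final culture. Persistent unwanted coupling calls for redesign. The oocyte records remain useful for gating and rectification.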